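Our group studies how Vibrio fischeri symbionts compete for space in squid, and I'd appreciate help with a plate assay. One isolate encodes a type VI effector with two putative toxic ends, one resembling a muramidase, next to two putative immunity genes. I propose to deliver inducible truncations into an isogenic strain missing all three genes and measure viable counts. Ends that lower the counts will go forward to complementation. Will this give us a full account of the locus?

A quick reading could label a working end inactive and its immunity gene dispensable, because your screen drops anything that spares isogenic prey. One Aeromonas domain does exactly that despite being secreted and able to intoxicate E. coli. The reason is unknown. A comparable case is reported for a Vibrio cell-wall effector, but the frequency isn't established, so test your own isolate as follows.

1. Keep both ends in the complementation panel. Give the triple-deletion prey vector alone, one immunity gene, the other, or both. Challenge them with effector-deleted attackers expressing the complete effector or either truncation, with its secretion domain preserved. Include vector-only and secretion-defective attackers. The Aeromonas recipe is 4:1 attackers to prey for four hours at 30 °C on LB agar with 0.05% arabinose, so check what suits your marine strain and promoter.

2. Pair an end with a gene when that gene alone, and not the other, rescues. If both ends pair up, you're done.

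3. For an end that spares kin, demonstrate secretion and then express it in a second species. E. coli is a candidate, though it may be insensitive. Send the muramidase to the periplasm, and use the isolated secretion domain as the control. Harm demonstrates activity without proving that delivery will kill. If you see none, examine expression and report the activity as undetermined.

4. With a toxic end, catalogue the attacker's remaining antibacterial effectors by comparing secretomes with and without a working apparatus. Sequence searches can miss one, and its killing would cover up yours.

5. Delete them, sparing the immunity and apparatus genes. Require loss of killing against the second species and recovery with the complete effector.

6. Rerun the panel in that species with this attacker and stronger induction together. In Aeromonas, 0.1% arabinose works. Expect prey sensitive to both ends to need both genes against the complete effector. Include equally treated V. fischeri before crediting any difference to the prey.

Carry both ends forward, whatever the first counts show.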